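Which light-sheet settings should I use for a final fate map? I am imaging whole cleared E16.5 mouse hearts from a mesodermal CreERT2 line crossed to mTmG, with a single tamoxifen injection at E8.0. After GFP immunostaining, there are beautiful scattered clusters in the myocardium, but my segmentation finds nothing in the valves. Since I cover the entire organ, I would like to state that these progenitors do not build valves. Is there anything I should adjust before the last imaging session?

Most people would first raise the laser power or lower the segmentation threshold. That helps with faint cells, but a cell whose ancestor never recombined has no GFP to find, even if you image the whole heart. After one pulse, Rosa26 reporters can differ in labeling by more than an order of magnitude. With Wnt2-CreERT2, for example, the dimmer R26R-EYFP marks far more cells than mTmG. That ranking rests on limited evidence, so test your own line.

Mate driver heterozygotes with EYFP/mTmG animals, so that siblings inherit one reporter or the other and share a tamoxifen exposure. Dissociate some Cre-positive hearts and measure the percentage of live cells that are YFP-positive or GFP-positive. Take the ratio separately in several litters, because it varies widely.

Stain the other hearts with anti-GFP, which recognizes both proteins, and compare labeled valve cells divided by all labeled cells. If valve labeling appears, verify it with cell-type markers, uninjected controls and driver expression at induction. Until then, write that valve labeling was not detected, but that limited recombination leaves a contribution possible.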